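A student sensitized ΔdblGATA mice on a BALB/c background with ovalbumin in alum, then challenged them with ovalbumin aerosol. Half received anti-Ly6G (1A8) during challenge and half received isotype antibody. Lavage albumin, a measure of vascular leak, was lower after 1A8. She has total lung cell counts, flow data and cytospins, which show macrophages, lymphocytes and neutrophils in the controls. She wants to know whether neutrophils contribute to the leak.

What this comparison means follows from which cells the antibody can remove.

1. The antibody acts on cells bearing Ly6G. Neutrophils carry a great deal of it. In lungs with type 2 inflammation, as ovalbumin and alum usually produce, many eosinophils can carry low to moderate amounts as well.

2. Let N and E be the absolute neutrophil and eosinophil counts in control lungs, and let p and q be the fractions of each lost with treatment. The number of these cells lost is then pN + qE.

3. The albumin difference reflects that whole loss. When qE is substantial, a single comparison cannot assign the effect to either term. One then needs an eosinophil-directed depletion, such as anti-CCR3 with its own isotype control, to see what losing eosinophils does alone.

4. These mice are ΔdblGATA, a strain that lacks eosinophils, and the control cytospins agree. E is effectively zero, so qE vanishes whatever the value of q. The loss reduces to pN, and the ordinary two-group comparison is the right one. An anti-CCR3 arm would have no eosinophils to remove.

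5. It remains to measure p. Injected 1A8 masks Ly6G, so surviving neutrophils can look negative when stained for it. Identify them instead as CD11b-high, Ly6C-intermediate, Siglec-F-negative cells with granulocyte scatter, and check against the cytospins.

6. Multiply each mouse's neutrophil fraction of live cells by its total live lung cell count. Using the group means, percent loss is 100 × (1 − treated count / isotype count), which equals 100p.

7. Compare albumin between the groups, with the mouse as the unit of analysis, and report the difference and its confidence interval beside the depletion achieved.

Provided the counts confirm neutrophil depletion, a reliable fall in albumin supports the usual conclusion that neutrophils contribute to vascular leak in these mice.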